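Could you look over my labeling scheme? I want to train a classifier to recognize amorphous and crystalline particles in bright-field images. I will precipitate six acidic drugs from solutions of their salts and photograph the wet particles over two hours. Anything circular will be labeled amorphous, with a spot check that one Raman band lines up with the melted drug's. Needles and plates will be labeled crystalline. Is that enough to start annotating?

That scheme risks teaching your classifier wrong answers. Circular particles can contain crystals, and an unfamiliar crystal form can share the melt's band.

For each drug, sample early and late. Compare each training particle's entire spectrum, including 2850–3100 cm⁻¹, with the melt, then rotate that particle between crossed polarizers. Check birefringence or additional or narrower peaks by powder diffraction. Save the polarized images too, since bright-field outlines may not separate your classes.

Label a particle amorphous only when the spectrum matches throughout and no order appears. Keep unverified circles out of the training set.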